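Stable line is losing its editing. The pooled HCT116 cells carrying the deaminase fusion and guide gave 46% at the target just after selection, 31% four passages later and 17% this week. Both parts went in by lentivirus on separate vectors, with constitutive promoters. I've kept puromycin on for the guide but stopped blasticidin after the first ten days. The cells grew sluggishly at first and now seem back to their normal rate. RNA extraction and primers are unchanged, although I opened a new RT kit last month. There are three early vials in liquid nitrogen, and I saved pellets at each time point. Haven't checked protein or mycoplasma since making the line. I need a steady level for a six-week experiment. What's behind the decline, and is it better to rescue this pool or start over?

Most likely, cells with little or no editor are outgrowing the rest, as the recovered growth after stopping blasticidin suggests. I'd thaw one early vial into both antibiotics rather than rescue this pool.

- Editor loss or silencing should show as falling protein in your saved pellets. Falling transgene copy number indicates outgrowth, while stable copies suggest silencing.
- The RT kit is an unlikely cause, but rerun early and late samples together to exclude it.
- Mycoplasma is worth testing for before you expand and bank.

Reselection alone may not hold for six weeks if the editor slows growth, so check editing weekly and use early cells for each replicate. Start building a doxycycline-inducible version now as a fallback, using the lowest effective induction and two or three clones.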